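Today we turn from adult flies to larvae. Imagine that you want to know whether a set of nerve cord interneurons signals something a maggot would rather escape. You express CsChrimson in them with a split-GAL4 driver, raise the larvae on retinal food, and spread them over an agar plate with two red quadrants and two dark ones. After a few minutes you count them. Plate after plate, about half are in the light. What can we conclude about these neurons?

We can conclude very little, because we don't know where these animals would have gone without the activation. Comparing with a fifty-fifty split assumes that the light alone does nothing.

In adults, that assumption can fail. Flies carrying the effector and an empty split-GAL4 driver, meaning two hemidrivers with no enhancers, can be reproducibly attracted to red light, even when empty conventional GAL4 flies are not. The evidence is slim, and it doesn't tell us what larvae will do. So we measure their baseline.

First, and above all, cross the empty split driver to the very same effector stock, matching insertion sites if you can. Ordinary empty GAL4 won't do. Larvae raised without retinal are a helpful extra, but they don't replace this cross.

Second, treat both genotypes alike in age, food, retinal and illumination, and alternate their plates. Balance which quadrants are lit, remembering that this only cancels preferences for a place.

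Third, at a fixed time, give each plate one index: larvae in light minus larvae in darkness, divided by the total.

Fourth, subtract the mean control index from the mean experimental index. For the standard error, divide each genotype's variance by its number of independent plates, add the two, and take the square root. If you test many lines, correct for that.

Fifth, interpret the difference. Reliably positive means relative approach, and reliably negative means relative avoidance. Suppose the controls came out at plus 0.3. Our apparently indifferent larvae would then show an effect of minus 0.3! We say there is no meaningful effect only when the confidence interval lies inside a margin we chose beforehand.

Finally, check your work. Overlay the time courses, compare baselines between days, retest with another driver, and look for unwanted expression in brain and nerve cord. A known effective driver can show that your stimulation works, but only the matched control tells you where neutral lies.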